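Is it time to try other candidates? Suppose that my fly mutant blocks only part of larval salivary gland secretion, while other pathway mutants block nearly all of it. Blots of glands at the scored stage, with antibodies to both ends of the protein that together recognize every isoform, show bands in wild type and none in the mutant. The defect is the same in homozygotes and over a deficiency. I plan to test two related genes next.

Yes, go on to the related genes.

The reason people hesitate at this point is that an allele can be called null on thin evidence. In draper, the frameshift drpr^CR1 stains negative while retaining short isoforms, and the long-accepted drpr^Δ5 gives bands of those sizes in adult heads. If all you had were a stock label and a blank stain, I would ask for a Western and a deficiency cross before you spent time on redundancy.

You have both, and your blots address the right question. They use the tissue and stage that you score, they cover all isoforms, and they look at both ends of the protein, so you aren't relying on a C-terminal antibody that would miss an N-terminal piece. The unchanged defect over the deficiency would not be decisive alone, but it agrees with the absence of protein. Making a new deletion would add little.

Treat the allele as null in these glands. Combine it with a mutation in each relative, and score secretion in the doubles beside the singles and wild type.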